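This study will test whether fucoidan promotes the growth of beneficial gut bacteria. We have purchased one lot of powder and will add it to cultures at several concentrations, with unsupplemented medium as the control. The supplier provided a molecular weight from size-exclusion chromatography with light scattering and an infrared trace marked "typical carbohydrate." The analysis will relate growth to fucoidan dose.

Neither supplier record establishes fucose or sulfate. A powder without detectable fucoidan can give a plausible molecular weight and carbohydrate bands, and mannitol or glucose in it could feed the cultures.

Before dosing, we will therefore check each lot as received for the infrared sulfate band at 1210–1260 cm⁻¹, substantial fucose per gram by hydrolysis and sugar chromatography, and sulfur by combustion analysis. All three must agree. Lots lacking fucose or sulfate will be replaced. Until then, records will say "sold as fucoidan, identity unverified," with lot and mass concentration but no molarity.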